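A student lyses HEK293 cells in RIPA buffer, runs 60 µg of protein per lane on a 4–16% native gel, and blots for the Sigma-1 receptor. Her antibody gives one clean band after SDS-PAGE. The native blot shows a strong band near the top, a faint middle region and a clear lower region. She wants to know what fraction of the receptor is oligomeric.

**1. Why not add the top and middle signals and divide by the lane total?**

The top band is probably background, which inflates the answer. Specificity on SDS-PAGE need not carry over to native gels.

**2. How can she check?**

She should run knockout lysate alongside and reject whatever persists. Fading at 25 µg is only suggestive. Treating cells with the antagonist BD-1047 should shift signal from the lower region to the middle.

**3. What should she calculate?**

If the controls agree, the oligomer fraction is middle/(middle + lower) within each lane.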